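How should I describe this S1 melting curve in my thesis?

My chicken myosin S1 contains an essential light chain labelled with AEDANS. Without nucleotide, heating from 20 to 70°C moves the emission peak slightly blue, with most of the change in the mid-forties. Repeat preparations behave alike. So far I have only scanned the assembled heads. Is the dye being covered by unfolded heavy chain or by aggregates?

Best answer: Possibly neither. The light chain may be coming off as the regulatory domain melts, since its dye can emit at shorter wavelengths once free. Shift direction alone cannot distinguish that from being covered.

Take room-temperature spectra of your labelled chain with and without heavy chain, using 365 nm excitation, then warm the lone chain while following I450/I535. If it starts bluer than the complex and stays steady, release is your leading explanation. If both start alike, release is insufficient. Do measure this, because the precedent comes from just one system.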